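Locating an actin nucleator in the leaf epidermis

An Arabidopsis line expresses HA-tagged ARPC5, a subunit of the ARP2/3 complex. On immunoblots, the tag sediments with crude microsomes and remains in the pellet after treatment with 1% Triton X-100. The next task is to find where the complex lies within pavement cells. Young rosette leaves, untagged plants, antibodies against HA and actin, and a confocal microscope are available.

Crosslink the complex with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) before and during aldehyde fixation. Despite its behavior in microsomes, ARP2/3 can wash out of cells given only aldehydes and detergent, and so appear scarce. Aldehydes presumably anchor it too slowly or incompletely. MBS joins amines to thiols, after which dilute Triton is tolerated. Saponin has not been shown to replace this step.

Prepare PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9). Dissolve MBS in dry DMSO and dilute it immediately before use. Exclude Tris, glycine and thiols from the fixatives, since they consume it. Work at room temperature.

1. Incubate leaf pieces for 20 minutes in aldehyde-free PEM containing 400 µM MBS and 0.05% Triton.
2. Transfer them for one hour to PEM containing 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Give two 10-minute washes in PEM with 0.05% Triton.
4. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks.
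5. Shake gently for one hour in PBS with 0.1% Triton.
6. Give two five-minute washes in PBS with 0.05% Triton and 50 mM glycine.
7. Apply both primary antibodies in that buffer overnight at 4°C, then wash and add fluorescent secondaries.

Expect granular patches, nuclear signal, and puncta about 0.4–4 µm across. Contact between puncta and actin bundles does not establish active nucleation.

Evidence for the MBS requirement is qualitative and comes from one laboratory, so image leaves prepared with and without it, plus untagged controls, at identical settings. Actin staining without HA suggests extraction, whereas absence of both suggests that antibodies never entered. The procedure is unreliable in densely cytoplasmic cells such as young trichomes, and organelle shapes need confirmation by live imaging or high-pressure freezing.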